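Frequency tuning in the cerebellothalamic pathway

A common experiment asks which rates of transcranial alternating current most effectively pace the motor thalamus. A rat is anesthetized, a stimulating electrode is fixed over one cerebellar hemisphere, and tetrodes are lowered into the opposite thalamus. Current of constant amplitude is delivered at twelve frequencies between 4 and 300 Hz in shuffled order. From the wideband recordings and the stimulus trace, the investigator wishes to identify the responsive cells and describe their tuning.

The conventional phase-locking value averages one unit vector per spike. In this pathway, however, spikes often gather at two opposite phases, probably because Purkinje cells of differing orientation are excited on alternate half-cycles and their outputs converge. The vectors then cancel, which also defeats pairwise phase consistency and the Rayleigh test. Expect this most where entrainment is strongest, around 100 Hz, so that conventional analysis flattens the very peak being sought.

Begin by subtracting a moving cycle-averaged artifact template, since a notch filter at the fundamental leaves harmonics. Then draw a phase histogram for each cell at each frequency, because one cell can change shape across the series.

The essential step is to compute two scores from the N phases θ in every histogram:

PLV1 = |mean(exp(iθ))|

PLV2 = |mean(exp(2iθ))|

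Doubling brings opposite peaks into register. **Decide responsiveness from the larger score.** For independent spikes, this maximum exceeds about 2.3/√N by chance 1% of the time, and 4.2/√N is a conservative criterion. Allow for the twelve frequencies tested, and verify that other cutoffs give the same conclusions. Because bursts can raise the chance level, also estimate it using false cycle lengths unrelated to the stimulus or its harmonics.

Classify a significant response as bimodal only when PLV2 exceeds PLV1, since one narrow peak elevates both. Plot both tuning curves and the bimodal fraction, remembering that peaks must be half as wide to earn the same score on PLV2.

Finally, compare spike waveforms across phases, because losing spikes at both current extremes can imitate bimodality. Plot each peak's unwrapped phase against frequency. The slope in radians per hertz, divided by 2π, should imply a delay of roughly 5 ms.

These classes describe histograms and do not establish wiring, as unequal opposing inputs can look unimodal when locking is weak. The tuning may also differ in awake animals or humans.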